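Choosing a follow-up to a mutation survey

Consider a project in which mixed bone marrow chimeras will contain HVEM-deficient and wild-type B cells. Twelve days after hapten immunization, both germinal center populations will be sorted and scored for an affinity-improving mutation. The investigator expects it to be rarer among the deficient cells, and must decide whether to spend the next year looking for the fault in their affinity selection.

Most people would begin by subtracting one mutation frequency from the other and calling the result a selection defect. In these chimeras, however, the wild-type cells can carry the mutation more often than usual. The defect then looks larger than it is, and the year could go to studying the wrong cells.

Make about as many control chimeras, replacing the deficient marrow with wild-type littermate marrow. Keep the reference marrow preparation, allotypes, ratio, cell dose and immunization the same. Score the mutation within each population in each mouse, and plot all four groups.

The mutant's change is its mean frequency minus that of the littermate cells. The neighbors' change is the reference frequency in test chimeras minus that in controls. The first change minus the second is the corrected gap, which alone cannot show who moved. Calculate confidence intervals for all three, with mice as replicates and experiments as blocks.

Base the case for the follow-up on the size of the mutant's own change, and include the neighbors in the project if their frequency rises.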